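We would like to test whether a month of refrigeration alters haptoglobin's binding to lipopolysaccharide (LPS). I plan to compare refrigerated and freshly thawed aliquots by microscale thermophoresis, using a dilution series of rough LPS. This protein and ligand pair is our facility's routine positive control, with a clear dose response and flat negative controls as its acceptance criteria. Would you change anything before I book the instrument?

I would keep your design. The time to reconsider rough LPS is when you are searching for an interaction with no established readout, as when first mapping an LPS transport protein by NMR. There it can show nothing despite real binding ability, and smooth LPS is a reasonable opening choice. Your pair already serves as the positive control in this very assay, so that concern does not apply. Switching ligands would only cost you your benchmark.

Prepare one rough LPS dilution series and split it between the two storage conditions. Match protein concentration, labelling, buffer, incubation time and instrument settings, and include the usual negative controls. Inspect the capillary scans and initial fluorescence for sticking or aggregation, particularly in the refrigerated sample.

Repeat with independently stored aliquots, then compare curve amplitudes and midpoints against the scatter between repeats. Describe midpoints as apparent values for this preparation, since LPS aggregates and its total concentration is not its free concentration. Book the instrument and use your usual rough LPS.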